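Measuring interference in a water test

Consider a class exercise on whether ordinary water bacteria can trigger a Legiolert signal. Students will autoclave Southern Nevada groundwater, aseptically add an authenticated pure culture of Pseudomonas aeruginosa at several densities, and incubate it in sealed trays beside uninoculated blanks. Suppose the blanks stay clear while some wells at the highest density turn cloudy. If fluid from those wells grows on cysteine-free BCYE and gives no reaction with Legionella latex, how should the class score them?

Such readings arise when an organism other than the target grows in the medium well enough to produce turbidity or brown color. The tray shows only that change, so the analyst follows it with two tests. Legionella pneumophila normally needs cysteine and usually agglutinates with the latex reagents, whereas P. aeruginosa grows readily without added cysteine and is not a target of those antibodies.

This reasoning becomes unsafe when a sample carries its own living flora. In Legiolert cultures of raw Southern Nevada groundwater, some wells that contain L. pneumophila give weak cysteine-free growth and no latex reaction, and rejecting them discards true positives. That mistake requires L. pneumophila to be in the well, whether alone or beside another organism.

Here the water is autoclaved, and the only living organism added is a known pseudomonad. There is no viable L. pneumophila to overlook, so the ordinary reading is correct. The class should score the cloudy wells as false positives caused by P. aeruginosa and report the fraction of wells affected at each inoculum density.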